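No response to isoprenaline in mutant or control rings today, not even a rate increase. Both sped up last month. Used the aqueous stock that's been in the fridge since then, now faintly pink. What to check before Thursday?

Your isoprenaline has almost certainly oxidized. Pink is the classic sign of catecholamine breakdown, and a month in water would explain both genotypes failing together. Discard it.

Check that the powder is still white or nearly so, and order more today if it's discoloured or damp. Make a 10 mM stock, which is 2.48 mg/mL for the hydrochloride, in water containing about 1 mM ascorbic acid. Freeze single-use aliquots protected from light, ideally at minus 80°C. Dilute just before dosing, because it degrades quickly in warm medium, and put matching ascorbate in your vehicle control.

Before Thursday, try it on two or three spare control rings. Record a stable, unpaced baseline at 37°C, add 100 nM with gentle mixing, and go to 1 µM if nothing happens within five minutes. A clear rise in rate settles the matter.

If they still don't respond, check the dilution arithmetic, measure the temperature in the bath itself, and make sure the stimulator isn't fixing the rate. Compare baseline rates with last month's too, since rings that are already fast have little room to accelerate. Then try 10 µM forskolin, which bypasses the receptor. A response points to bad powder or a receptor-level problem, such as beta blocker carried over in tubing or silicone, so use a new bottle and clean parts. No response to either points to the rings or medium, so feed them, retest the next day, and use another batch if necessary.

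Today's rings should be reusable if they stayed sterile and beat normally after a wash and a day or two in fresh medium. On Thursday, dose one control first, before committing the mutants.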